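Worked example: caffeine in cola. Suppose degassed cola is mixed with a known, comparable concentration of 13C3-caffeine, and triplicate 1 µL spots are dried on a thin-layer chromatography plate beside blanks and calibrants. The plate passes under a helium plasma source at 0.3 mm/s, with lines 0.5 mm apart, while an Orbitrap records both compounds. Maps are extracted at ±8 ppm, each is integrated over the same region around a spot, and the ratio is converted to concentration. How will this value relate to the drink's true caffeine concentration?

The plasma desorbs caffeine from the plate and ionizes it, mainly by protonation, giving m/z 195.088 for the natural compound and 198.098 for the labelled one. These are easily separated by the ±8 ppm windows. Because the two forms are mixed before spotting and behave almost identically, they spread, dry, desorb and ionize together. Variations in spot volume, plasma output or suppression by sugars therefore cancel in their ratio.

Would reading each spot at its maximum give a different concentration? That would require the two compounds to have different spatial profiles, but here one map is essentially a scaled copy of the other. Either reading gives the same ratio, with integration being less noisy because it uses more scans. Likewise, any part of a spot missed between lines is missed equally for both.

The calibrated ratio, corrected for any dilution on adding the standard, should therefore match the drink's true caffeine concentration within ordinary measurement error, for which the triplicates indicate the spot-to-spot contribution.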